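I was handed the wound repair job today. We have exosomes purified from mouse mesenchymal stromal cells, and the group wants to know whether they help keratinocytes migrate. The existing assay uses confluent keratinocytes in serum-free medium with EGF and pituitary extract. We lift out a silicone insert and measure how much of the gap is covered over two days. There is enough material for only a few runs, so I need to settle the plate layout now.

My instinct is to compare wells with and without exosomes, but what would a flat result tell me? Confluent keratinocytes release their own vesicles, and this medium is stimulating despite being serum-free. I could spend the whole stock on cells that cannot respond further.

So I need to create a shortage and try to fill it. Before thawing any exosomes, I'll find a GW4869 concentration that cuts vesicle output per cell without costing viability over two days. If none does, this route is closed.

My layout will cross inhibitor or matched DMSO with exosomes or plain liposomes. I'll start at 10 µg/mL exosomal protein, leave the drug in, and express closure relative to the initial gap. My main number is exosomes minus liposomes in inhibited wells. Across independent runs, I'll test whether it exceeds the same difference in vehicle wells.

Rescue would let me claim support for migration under reduced secretion, and no more. Slowing without rescue might reflect altered ceramide metabolism, which I'd examine with Rab27a knockdown. I'm borrowing from thin evidence in tumour cultures, and I'll measure proliferation too, because division also fills gaps.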